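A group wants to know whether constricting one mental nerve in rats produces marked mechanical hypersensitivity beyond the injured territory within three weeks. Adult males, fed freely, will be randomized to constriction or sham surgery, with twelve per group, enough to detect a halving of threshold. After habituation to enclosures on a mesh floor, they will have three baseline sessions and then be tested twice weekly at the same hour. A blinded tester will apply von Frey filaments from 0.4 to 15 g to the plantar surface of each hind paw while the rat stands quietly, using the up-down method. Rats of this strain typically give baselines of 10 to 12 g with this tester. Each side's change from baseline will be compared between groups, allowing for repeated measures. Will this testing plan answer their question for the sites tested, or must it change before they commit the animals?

The mental nerve supplies the chin and lower lip, so the hind paws lie unambiguously outside its territory. A lower threshold there could not be explained by a filament straying onto injured skin. The nerve is also sensory, and the operation is far from the limbs, so I have little reason to expect weakness or altered weight bearing to distort withdrawal.

Is there room on the scale to see the effect? Baselines of 10 to 12 g are fairly near the 15 g limit, and some individual readings will reach it. That would hamper a study of reduced sensitivity, but this group is looking for a marked fall. A halving would bring thresholds to 5 or 6 g, well inside the filament range, and twelve rats per group is enough to detect that change.

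Incision, anaesthesia and repeated handling could each shift thresholds, as could growth or learning over three weeks. Randomized sham animals share those influences, and comparing changes between groups accounts for them. Habituation, three baselines and a fixed hour reduce the noise, while blinding protects the judgement of what counts as a withdrawal. Testing only quietly standing rats matters too, because facial injury can increase grooming, which alters responsiveness. A sore lip might reduce eating, but with free access to food and the chewing muscles intact, I see little reason to expect weight loss severe enough to imitate a halving.

The ligature itself may provoke inflammation, particularly if it is chromic gut. That would bear on why sensitivity spreads, but it is part of the constriction procedure whose effect they are asking about. Twice-weekly sessions should catch any sustained change, and analysing each side keeps a one-sided effect from being diluted.

I cannot predict whether hypersensitivity will appear, and a negative result would not exclude a subtle effect or spread elsewhere on the face. For marked hypersensitivity at the hind paws within three weeks, I am confident the plan is adequate, and I would proceed unchanged.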